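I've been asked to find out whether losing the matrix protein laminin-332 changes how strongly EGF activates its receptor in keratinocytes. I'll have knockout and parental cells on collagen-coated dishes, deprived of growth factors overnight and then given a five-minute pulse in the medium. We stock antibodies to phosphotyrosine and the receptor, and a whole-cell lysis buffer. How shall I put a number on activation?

The obvious concern is background stimulation by the culture supplements, but the overnight withdrawal deals with that.

What bothers me more is that I'd stimulate one compartment and then measure all of them together. Material that takes no part in a response waters it down, and unequal watering down could erase a real difference. I'm reminded of kidney cells without Rac1, whose excess contractile signalling just before division gets lost among cells at other stages when the whole dish is extracted.

For me, the inert material would be receptor inside the cell. If the knockout keeps less on its surface, phospho/total will understate activation per accessible receptor, and I might call a heightened response normal. If it keeps more there, the error reverses.

Matrix loss can move surface receptor without touching the total, as it does for MuSK in muscle cells lacking collagen Q. For keratinocytes that's only a suspicion, so I'll measure it. Each genotype gets vehicle and EGF dishes, plus an unstimulated one for membrane-impermeable biotin. After quenching and streptavidin capture, I'll blot for receptor and a surface control, checking that the control is steady across genotypes and that cytosolic proteins stay out. Within each replicate, I'll scale to parental cells and multiply vehicle-subtracted phospho/total by total over surface receptor. My figure will show overall phosphorylation, surface level and phosphorylation per surface receptor.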